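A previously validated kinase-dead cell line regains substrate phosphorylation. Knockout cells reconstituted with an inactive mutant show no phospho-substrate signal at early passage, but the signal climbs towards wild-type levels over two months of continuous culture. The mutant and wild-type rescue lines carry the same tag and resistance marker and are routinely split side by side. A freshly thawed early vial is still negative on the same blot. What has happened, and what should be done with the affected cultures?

Most likely, wild-type rescue cells have contaminated the mutant culture and outgrown it. The shared marker and tag mean that neither selection nor a tag blot would reveal this.

The quickest test is to sequence across the mutation in genomic DNA from early and late cultures, using transgene-specific primers. STR profiling won't distinguish lines from the same parent. The possibilities, in order, are:

1. Wild-type cells got in, in which case the late culture shows wild-type or mixed sequence. True reversion looks similar but is much rarer, and the remedy is the same.
2. Cells that escaped the knockout have expanded, especially if it was a pool. The transgene remains mutant, but a kinase blot or genotyping reveals endogenous kinase. Rebuild from a verified knockout clone.
3. Another kinase is compensating. Suspect this if both checks are clean, and use short-term or inducible rescue to limit adaptation.

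Save pellets for testing, then discard the affected cultures rather than trying to clean them up. Restart from the early vial, confirm its genotype and bank plenty. Quarantine later freezes, and repeat key experiments done since the last clean blot.

From now on, handle the mutant first, with separate medium bottles and only one line in the hood, and return to a fresh vial every month or so.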